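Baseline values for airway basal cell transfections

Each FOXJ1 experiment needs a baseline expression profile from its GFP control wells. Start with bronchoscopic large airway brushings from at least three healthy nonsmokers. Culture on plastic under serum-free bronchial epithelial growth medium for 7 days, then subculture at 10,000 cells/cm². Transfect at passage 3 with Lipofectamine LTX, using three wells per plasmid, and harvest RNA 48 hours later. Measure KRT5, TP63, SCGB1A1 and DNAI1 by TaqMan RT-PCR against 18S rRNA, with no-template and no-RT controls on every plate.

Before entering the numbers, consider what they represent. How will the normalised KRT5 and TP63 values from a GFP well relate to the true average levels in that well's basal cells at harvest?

I'm measuring RNA from the whole well, so I first need to know how much comes from basal cells. A brushing starts with many ciliated and secretory cells, and possibly a few fibroblasts. Could these persist and contribute 18S without KRT5 or TP63?

Ciliated cells attach poorly and don't divide, while submerged growth on plastic doesn't sustain secretory differentiation. If basal cells expand roughly fivefold per passage, three passages dilute nondividing survivors over a hundredfold, on top of the first week's selection. Fibroblasts can divide, but brushing collects few, and serum-free epithelial medium favours basal cells. To halve my values, contaminants would have to supply half the RNA. I'd expect a few percent at most, and even 5% shifts the result by only about 0.07 cycles. Low SCGB1A1 and DNAI1 would support the absence of differentiated cells.

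I also wonder about saturation, since 18S is roughly a thousand or more times as abundant as these messages. With ordinary RNA input and suitably diluted cDNA, though, it stays quantitative. Lipofection may alter expression somewhat, but any such change is part of the cells' true state at harvest.

I therefore expect the normalised KRT5 and TP63 values to track the average levels in that well's basal cells closely, within ordinary PCR error. I'd enter them as the GFP baseline, expressed relative to 18S and covering transfected and untransfected cells together.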